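NADPH fluorescence is meant to show how fast an enzyme consumes its cofactor. With a slow enzyme, though, the inhibitor indomethacin dims the fluorescence while flattening an already shallow slope, and blank subtraction yields impossible activities.

Galectin-8 imaging is meant to count damaged membranes inside cells. In macrophages, the calcium chelator BAPTA-AM prevents this marker from gathering, so continuing injury looks like protection. By different mechanisms, each added chemical changes how visible the process is.

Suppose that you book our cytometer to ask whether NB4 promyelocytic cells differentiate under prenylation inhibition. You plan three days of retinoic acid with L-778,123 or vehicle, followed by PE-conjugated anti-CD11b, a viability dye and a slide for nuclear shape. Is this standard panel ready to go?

Your signal requires a transport step within the drug's reach, and losing such a step can hide an intact response. Like galectin-8, CD11b counts only once it arrives. In HL60 cells, continuous L-778,123 suppresses surface CD11b, probably through trafficking, and also nuclear lobulation, while differentiation continues. That evidence covers one line, so a false block in NB4 is a suspicion to test.

We recommend deciding from ITGAM, ITGB2 and JAML mRNAs, with untreated and compound-only controls added. Strong induction despite weak staining would expose the problem. Also wash duplicate cultures at 24 hours, restoring retinoic acid to both arms if the vehicle arm needs it. If NB4 behaves like HL60, surface markers and respiratory burst should develop while nuclei remain unlobulated.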